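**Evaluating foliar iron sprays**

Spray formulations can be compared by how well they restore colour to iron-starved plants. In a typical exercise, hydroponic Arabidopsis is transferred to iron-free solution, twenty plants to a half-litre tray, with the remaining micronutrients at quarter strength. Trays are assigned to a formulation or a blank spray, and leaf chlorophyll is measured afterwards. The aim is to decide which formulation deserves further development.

A spray can show its value only if untreated plants become clearly chlorotic, and this arrangement works against that. Part of the yellowing is attributed to manganese and zinc taken in by the activated iron-uptake machinery. Dense planting and dilute micronutrients both restrict these metals, so the blanks stay fairly green and good formulations become hard to distinguish from poor ones.

The amount available to a plant equals concentration times volume, divided by the number of plants. At quarter strength and 25 ml each, it is one sixty-fourth of that in 400 ml of normal solution.

Grow plants singly in 400 ml, or at least 100 ml, with full Hoagland manganese and zinc and ample sulphate. Keep volume and solution changes identical for sprayed, blank and iron-fed groups. Measure chlorophyll per area in young leaves, and express recovery as (sprayed − blank) ÷ (iron-fed − blank).

Because evidence for the density effect is limited, first try a few densities and confirm a wide gap between the two controls. Performance in soil or on cereals needs separate testing.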